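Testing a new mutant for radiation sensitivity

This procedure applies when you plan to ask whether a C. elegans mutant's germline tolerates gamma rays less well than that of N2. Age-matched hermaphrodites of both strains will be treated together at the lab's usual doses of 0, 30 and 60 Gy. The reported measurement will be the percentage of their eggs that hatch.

1. Keep the usual doses. Calibration matters when you need a set number of RAD-51 foci, because wild-type mid-pachytene nuclei show far fewer than break yields predict, and differences between labs make a local count necessary. This assay compares hatching after equal exposures and uses neither a focus count nor a break estimate.

2. Pick L4s of both strains on the same day and irradiate them side by side the next day. Matching age and exposure makes the comparison fair.

3. Collect eggs over the same interval after treatment for every group, then remove the adults. The interval determines which germ cell stages you sample.

4. Count the eggs, and score hatching at least a day later, so that viable embryos have time to develop.

5. Divide each strain's hatching fraction by its own unirradiated value. This keeps any baseline lethality from being mistaken for radiation sensitivity.

6. Repeat on independent days and plot survival against dose in Gy. Call the mutant hypersensitive if its corrected survival is reproducibly below that of N2.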